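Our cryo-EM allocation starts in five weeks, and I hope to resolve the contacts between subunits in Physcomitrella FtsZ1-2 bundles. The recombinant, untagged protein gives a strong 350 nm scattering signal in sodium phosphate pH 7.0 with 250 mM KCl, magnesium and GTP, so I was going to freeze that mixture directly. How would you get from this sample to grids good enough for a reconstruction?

Your pH of 7.0 and 250 mM KCl both favor aggregation of this moss protein, so that strong signal may come from precipitate. Sodium also suppresses its activity. Make a new batch, alkaline from lysis onward, and dilute it to 7.5 µM in 37.5 mM glycine-KOH pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol. Incubate with 5 mM GTP for 5–10 minutes at 25 °C. Freeze only once negative staining shows straight bundles that are absent without GTP. Screen ice and contrast early, since this recipe is not established for cryo-EM.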